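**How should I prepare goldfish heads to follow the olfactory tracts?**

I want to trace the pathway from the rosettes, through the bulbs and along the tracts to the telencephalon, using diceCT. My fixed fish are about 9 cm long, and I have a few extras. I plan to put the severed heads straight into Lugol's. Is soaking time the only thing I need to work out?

**Best answer**

Deal with the eyes first. Unless you need them intact, take out both lenses before the heads go into iodine. People expect trouble from bone, but the lenses stain very heavily and can generate artefacts themselves. Your tracts are thin and run between the orbits, so a streak there could make them hard to follow.

This is known only from casual observations in goldfish and bamboo sharks, and beam hardening is the likely explanation rather than a proven one. Still, removal costs little and gives usable brain scans. Whether more voltage, a filter or software would do as well is an open question.

1. Make a short slit at the edge of each cornea. Snip the suspensory ligament and lens muscle, then ease out the lens. Leave the eye cup where it is.
2. Put each head in 50 mL of 1% iodine plus 2% potassium iodide (both w/v) in water. Stir at room temperature and replace the solution every day.
3. Scan whenever you replace it. The bulbs need just 2 days, whereas 4 is a workable starting schedule for the whole brain. The front can overstain in that time, so stop once your pathway has crisp edges and a reasonably uniform interior. Don't wait for the slower cerebellum.
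4. Page through the slices around the orbits to confirm that there are no streaks or odd grey values.
5. If you also measure sizes, correct each region separately. Expect the brain to narrow by roughly a sixth, or between a tenth and a quarter depending on the part.

If you want the eyes preserved, or have a fish you can't replace, try an extra first. Stain and scan it whole, remove the lenses, and scan again straight away without touching the settings. If the pathway looks identical, keep the eyes intact. If streaks or distortions along it clear, remove the lenses from every head you can dissect.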